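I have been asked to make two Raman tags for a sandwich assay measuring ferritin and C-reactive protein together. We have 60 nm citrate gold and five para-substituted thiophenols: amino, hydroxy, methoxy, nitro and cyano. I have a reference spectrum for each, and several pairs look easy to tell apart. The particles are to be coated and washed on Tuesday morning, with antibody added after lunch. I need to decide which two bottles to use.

Until lunch, only surface charge will keep that gold dispersed, and my thiols will be displacing the citrate that supplies it. Electron-withdrawing substituents preserve the negative charge best, so I should rank by Hammett σp before looking at spectra.

That gives nitro (0.78), cyano (0.66), methoxy (−0.27), hydroxy (−0.37) and amino (−0.66). The last three look friendly to water, but they donate electrons, and I should expect them to aggregate the gold however good their bands are. Nitro and cyano remain, and their bands near 1336 and 2225 cm⁻¹ are well separated.

For each tag, I will add 2 µL of 2 mM reporter in acetonitrile to 1 mL of gold (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. I will vortex, rotate for five minutes, spin for ten and resuspend in 1 mL of borate.

Since σp is only a ranking guide, I will check after that wash. The antibody goes in if the colloid is red and its absorbance near 539 nm matches uncoated gold handled identically.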